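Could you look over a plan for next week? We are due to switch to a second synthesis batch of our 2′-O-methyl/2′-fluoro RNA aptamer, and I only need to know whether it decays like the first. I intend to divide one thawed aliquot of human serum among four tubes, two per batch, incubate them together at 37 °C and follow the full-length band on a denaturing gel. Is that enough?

The usual test uses one serum, and its weakness is that the half-life can change more than tenfold in another human serum. That matters when you accept or reject an aptamer on its stability. You, however, are comparing two batches of one molecule in a shared aliquot. Both meet the same nucleases, so differences between sera cannot enter your comparison.

Prepare the batches at equal concentrations, fold them identically and start all four tubes together. Withdraw samples at 0 and 15 minutes and at 1, 4 and 24 hours, stopping each in the same way. Divide each full-length band by its own starting value, then plot both batches together. Judge any gap between them against the scatter between duplicates. If more than half of each survives to the end, record both half-lives as longer than a day, without claiming that they are equal.

Overlapping curves support saying that the batches behave alike under these conditions, while a consistent gap calls for a closer look at the new material. Go ahead with your single aliquot.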